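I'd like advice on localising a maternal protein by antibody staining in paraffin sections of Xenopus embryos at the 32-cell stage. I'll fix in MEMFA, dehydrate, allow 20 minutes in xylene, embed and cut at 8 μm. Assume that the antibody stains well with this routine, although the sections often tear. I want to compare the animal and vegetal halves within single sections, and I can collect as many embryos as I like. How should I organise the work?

The 20 minutes in xylene stands out. It follows the standard advice against making tissue brittle, but hands-on experience is that yolk-rich early Xenopus embryos give better sections after overnight clearing. Whether antigens survive that schedule is unknown, so judge the staining along with the cutting.

Fix one batch in MEMFA for at least an hour and leave it in 70% ethanol for 24 hours. Dehydrate for an hour in absolute ethanol and an hour in absolute isopropanol. Now give several embryos your 20 minutes and several others 12–16 hours in pure xylene at room temperature. Infiltrate both sets with paraffin for an hour at 65°C and cut them alike.

Have the slides coded, count intact sections per embryo, and stain both sets together. Keep the short bath if overnight clearing cuts worse or spoils the signal, and choose by convenience if nothing differs. If both sets tear badly, examine dehydration and infiltration. If overnight gives more whole sections and the staining holds up, use it for your animal–vegetal comparison.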